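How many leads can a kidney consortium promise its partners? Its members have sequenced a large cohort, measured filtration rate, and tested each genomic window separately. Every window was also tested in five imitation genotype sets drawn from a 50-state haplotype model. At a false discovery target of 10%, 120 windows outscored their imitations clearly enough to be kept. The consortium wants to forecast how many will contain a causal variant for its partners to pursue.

Neighboring variants are inherited together. For standardized genotypes, suppose the trait is Y = bC + noise, where C is causal. A null variant X then has marginal slope b × corr(X, C), while its imitation, or knockoff, X′ has slope b × corr(X′, C). A fair contest requires equal correlations.

In fair contests, five knockoffs collectively win a null window five times as often as the original. With K knockoff wins and R real wins above a threshold, the estimated false fraction is therefore (1 + K)/(5 × max(1, R)), where the added one is conservative.

Weaker knockoff correlations shift wins from K to R, making the estimate too small. Nothing here requires rare alleles. This plausibly explains why 50-state hidden Markov knockoffs can overshoot with marginal scores, so promising 108 true leads is premature.

To preserve correlations directly, regress each variant sequentially on neighbors outside its tight cluster and their existing knockoffs, and set X′ = fitted value + permuted residual.

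This argument does not prove calibration. Run generator and score together on hundreds of traits simulated from the cohort's genotypes with known causes. Forecast roughly 90% of the new list only if the false fraction averages at most 10%.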